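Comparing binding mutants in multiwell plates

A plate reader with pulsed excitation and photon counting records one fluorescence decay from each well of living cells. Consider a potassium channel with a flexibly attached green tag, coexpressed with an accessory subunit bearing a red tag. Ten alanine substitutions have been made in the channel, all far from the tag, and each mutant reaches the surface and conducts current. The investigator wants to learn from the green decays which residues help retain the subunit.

The most important decision is the plate layout. Every channel variant needs wells without the red subunit.

A single column of wild-type donor-only wells seems sufficient, since all the constructs carry the same fluorophore. However, a distant point mutation can be accompanied by a change in unquenched lifetime that rivals the change caused by energy transfer. Normal delivery and function do not exclude this. Suppose a mutant's donor starts at 2.75 ns and binding lowers it to 2.50 ns. Its efficiency is 9%, but a wild-type reference of 2.50 ns would make it zero. Neither the cause nor the prevalence of such shifts is established, so the baselines must be measured.

1. On each plate, transfect every variant both alone and with the acceptor-tagged subunit. Ten mutants and the wild type require 22 conditions, each replicated. Add untransfected wells for background and a non-interacting membrane acceptor for crowding.

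2. Read all wells with the same settings. Account for background and instrument response, and calculate amplitude-weighted lifetimes from the fitted components.

3. Inspect the donor-only wells first. If a variant falls outside replicate scatter, verify its plasmid and record its emission spectrum. A displaced spectrum calls for reassessing crosstalk, detection corrections and the Förster radius.

4. Compute E(v) = 1 − τDA(v)/τD(v), where τDA(v) comes from variant v with the subunit and τD(v) from that same variant alone. Negative values suggest a mismatched reference.

5. Vary the acceptor dose widely, measure the resulting expression, and compare variants at similar, low densities against the crowding control.

6. Confirm candidate residues with an independent binding assay.

A well's average lifetime cannot reveal how many subunits bind. Later plates may share a reference only among variants whose baselines have been shown to agree to well within the smallest effect of interest.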